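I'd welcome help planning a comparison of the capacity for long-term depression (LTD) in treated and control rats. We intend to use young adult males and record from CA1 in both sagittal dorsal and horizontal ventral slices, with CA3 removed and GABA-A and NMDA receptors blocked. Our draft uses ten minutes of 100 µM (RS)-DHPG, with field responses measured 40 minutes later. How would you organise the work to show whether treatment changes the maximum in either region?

The main change I would make is to replace the single concentration with a concentration–response curve. Your draft will produce roughly half-maximal LTD in both preparations, whose EC50s lie near 120 µM dorsally and 70 µM ventrally. A treatment that only shifted drug sensitivity could therefore appear to change capacity. Expect the full curve to reveal about double the depression.

1. **Allocate the slices.** For each group and region, use no drug, 10, 30, 100, 300 and 1,000 µM, and add 3 mM for dorsal tissue. Give each slice just one concentration for ten minutes. Using 1 mM alone should get you close to the maximum, but cannot show that the response has levelled off.

2. **Match the tissue.** Keep dorsoventral position and cutting method the same in treated and control animals, so that neither masquerades as a treatment effect.

3. **Make the drug fresh in saline.** Allow about 3.7 mg per 20 mL for 1 mM, and check the pH. Avoid a 10 mM stock in water, which would dilute your saline by 10% at that concentration.

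4. **Measure the depression.** Before DHPG and 40 minutes after it, stimulate from one to ten times threshold and plot field EPSP slope against fibre volley amplitude. Calculate LTD (%) = 100 × (1 − gradient after / gradient before).

5. **Control the high concentrations.** The additional LTD probably comes from activating group I metabotropic glutamate receptors more completely. Check for damage and off-target effects by confirming that volleys are stable and that combined mGlu1 and mGlu5 antagonists prevent LTD. If 1 mM fails either check, drop to 300 µM and retest.

6. **Fit and compare.** Confirm that the two highest concentrations give matching LTD, then fit variable-slope curves. Within each region, read a changed EC50 as altered sensitivity and a changed maximum as altered capacity.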